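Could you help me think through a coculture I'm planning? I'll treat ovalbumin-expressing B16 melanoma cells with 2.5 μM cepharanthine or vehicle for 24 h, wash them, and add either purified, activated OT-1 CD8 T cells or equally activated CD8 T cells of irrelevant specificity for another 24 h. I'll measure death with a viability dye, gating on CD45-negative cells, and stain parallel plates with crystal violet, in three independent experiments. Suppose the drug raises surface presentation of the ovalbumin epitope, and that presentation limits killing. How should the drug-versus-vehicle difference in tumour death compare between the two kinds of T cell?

Your two T cell populations share the drug exposure and activation state, but only OT-1 cells can recognise the ovalbumin epitope. If presentation limits killing, raising it should help OT-1 cells and do essentially nothing for the others.

Cepharanthine could kill some B16 cells directly, but that would appear with both kinds of T cell, so it wouldn't masquerade as antigen-specific killing. To hide the effect, it would have to kill so many targets that little room remained for OT-1 killing. That seems unlikely after 24 h at 2.5 μM, and your irrelevant T cell arm will show its size. Washing also limits direct effects on the T cells.

Slower growth after treatment could reduce crystal violet staining and raise the effective ratio of T cells to targets. A modest change is unlikely to dominate, particularly as you also measure death directly, and you can express each OT-1 well relative to the irrelevant T cell well with the same pretreatment. Collect the floating cells for flow so that the dead ones are counted.

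I would expect the drug-versus-vehicle increase in tumour death to be clearly larger with OT-1 cells, with little or no increase with irrelevant T cells beyond any direct toxicity. You should see more dye-positive CD45-negative cells and a correspondingly greater loss of crystal violet in the drug plus OT-1 wells. The difference between the two drug effects is your measure of enhanced antigen-specific killing, best read at a T cell ratio that gives only partial killing with vehicle.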